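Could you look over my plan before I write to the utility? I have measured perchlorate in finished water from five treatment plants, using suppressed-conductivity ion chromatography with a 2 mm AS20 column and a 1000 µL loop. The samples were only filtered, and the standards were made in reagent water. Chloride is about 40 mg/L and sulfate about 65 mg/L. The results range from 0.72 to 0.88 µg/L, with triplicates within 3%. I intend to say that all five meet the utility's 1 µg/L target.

Hold the letter, because all five could be above target. At that injection volume, ordinary chloride and sulfate leave a tail that distorts the perchlorate peak. Near 1 µg/L you may lose 30–50%, and your triplicates would all share the error. Labs differ on this, so test your own system.

1. Spike perchlorate-free water of similar composition at 1 and 5 µg/L. Inject 500, 750 and 1000 µL alongside equal reagent-water standards.
2. Calculate recovery as spiked-water area divided by standard area. Rely on the low spike, since the high one can understate the loss.
3. Divide your existing results by the low-level recovery at 1000 µL. If it were 0.6, your lowest reading would become 1.2 µg/L.
4. Rerun at a volume giving 85–115% recovery and enough sensitivity. If none does, remove the major anions with barium/silver/hydrogen-form cartridges, and validate that treatment with blanks and 1 µg/L spikes.

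Describe corrected values above target as probable exceedances until matrix-matched calibration or mass spectrometry confirms them.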